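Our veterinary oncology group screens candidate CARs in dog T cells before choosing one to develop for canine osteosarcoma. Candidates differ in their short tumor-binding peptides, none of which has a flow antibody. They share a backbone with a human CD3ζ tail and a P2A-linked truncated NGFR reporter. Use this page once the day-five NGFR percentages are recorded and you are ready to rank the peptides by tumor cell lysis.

1. Reserve about five million cells per candidate, plus untransduced cells from the same dog. NGFR shows transduction, but can look healthy when the CAR has failed to accumulate. Dosing on NGFR alone could eliminate a good peptide.
2. Wash, lyse, and immunoblot equal amounts of reduced protein for the human CD3ζ intracellular domain. This is the decisive check, because it detects every candidate whatever its peptide.
3. Include a known expressing CAR, since the antibody may miss the dog's own CD3ζ. Expect candidates at roughly 0.11 kDa per residue, or heavier if glycosylated.
4. Calculate CAR signal / (loading-control signal × NGFR-positive fraction) from unsaturated bands, so that lower transduction is not mistaken for poorer expression. Treat this as a rough guide to total protein, with no pass mark or proof of surface delivery.
5. Equalize NGFR fractions and rank only candidates with comparable expression, because large differences confound lysis results.
6. Send candidates with little or no CAR for sequencing and reporter-free testing. Such failures are poorly understood. If a candidate recovers, compare all of them in one verified format.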